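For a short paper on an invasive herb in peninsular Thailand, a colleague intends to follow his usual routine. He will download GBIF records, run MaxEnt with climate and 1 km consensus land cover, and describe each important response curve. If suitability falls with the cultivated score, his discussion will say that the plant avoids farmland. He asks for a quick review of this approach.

That slope would not establish farmland avoidance. Consensus scores mix cover with agreement among source maps, and for Southeast Asian invasive herbs and shrubs, suitability mostly falls as influential scores rise, even across contrasting classes. Although this rests on visual inspection alone, he should check before interpreting. He should exclude open water, map each pixel's highest class score and compare it by eye with predicted suitability. If suitable sites gather where that maximum is low, he should drop the farmland claim and write that suitability is high where cover is uncertain or mixed.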